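A crystallographer who adds only zinc to an enzyme naturally assumes that zinc is what it holds. Yet manganese, probably from the bacteria that made it, can remain. Model zinc anyway, with the site's occupancy free to vary, and the software can obligingly lower that occupancy until the data match. Fits can hide a false premise by bending another number. Now let us turn to brain imaging.

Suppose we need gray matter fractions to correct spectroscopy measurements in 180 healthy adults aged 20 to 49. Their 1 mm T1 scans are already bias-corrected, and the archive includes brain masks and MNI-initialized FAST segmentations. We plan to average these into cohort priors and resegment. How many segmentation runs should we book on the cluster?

Before you count, notice that we would be reusing estimates made under a premise nobody tested. Their errors come with them. The MNI priors are our zinc, and the tissue fractions are our occupancy. FAST happens to lean, it appears, toward too much white matter and too little gray, which would feed into our corrected metabolite concentrations.

You might object that MNI was only the starting point. That is enough to bias FAST, and averaging 180 similarly biased maps leaves some of the bias in place.

So book 360 runs, with time for template building halfway. The first 180 use no priors. Warp their partial volume maps to a template for each decade, and average by tissue. The second 180 use those age-matched priors both to initialize, through `-A` and `-a`, and in the final classification, through `-P`.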